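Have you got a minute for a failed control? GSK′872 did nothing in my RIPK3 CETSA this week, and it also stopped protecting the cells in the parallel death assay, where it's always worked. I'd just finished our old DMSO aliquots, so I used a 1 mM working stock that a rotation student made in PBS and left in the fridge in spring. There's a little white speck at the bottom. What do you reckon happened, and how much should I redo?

The death assay almost certainly failed because the compound came out of solution, and that speck is your inhibitor. GSK′872 is poorly soluble in neutral aqueous buffer, so 1 mM in cold PBS for months would leave your cells getting far less than you thought. It may have degraded too, or the speck could be microbial, but either way, discard the tube.

Make a fresh 10 mM stock from powder in anhydrous DMSO, check that it's clear, and freeze single-use aliquots at −20 or −80 °C. Dilute into warm medium just before use, mixing promptly and matching DMSO across wells.

Rerun the death assay first. Try 0.3, 1 and 3 µM plus your usual dose, with inhibitor-only wells because higher concentrations can trigger apoptosis. If protection doesn't return, try a new lot and check phospho-MLKL, with Nec-1s as a control if your trigger is TNF, to confirm that the death is still necroptotic.

I wouldn't repeat the CETSA with this control, because even good GSK′872 generally gives no detectable shift of endogenous RIPK3. Treat flat curves for your test compounds as uninformative, and measure binding by dye-based thermal shift on purified RIPK3 kinase domain, where 30 µM GSK′872 does work as a control.

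Otherwise, you only need to redo experiments that used the PBS stock, including any that relied on it as the positive control. Your results with the old DMSO aliquots stand. Do ask whether anyone else used that tube, and whether other stocks were made the same way.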